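Can a heritable mark become rarer as a culture grows? When a bacterial regulator is fused to a DNA-editing enzyme, it leaves mutations near its binding sites. These ought to accumulate, yet their frequency can peak and fall, probably because cells with costly edits divide more slowly.

Yeast editing offers a companion case. If a CRISPR plasmid carries two copies of the GAL1 promoter, the biggest colonies tend to be unedited. Recombination between the copies probably deletes editing machinery, freeing those cells to grow.

In both, growth appears to shift the population towards its least hampered members.

**Exercise**

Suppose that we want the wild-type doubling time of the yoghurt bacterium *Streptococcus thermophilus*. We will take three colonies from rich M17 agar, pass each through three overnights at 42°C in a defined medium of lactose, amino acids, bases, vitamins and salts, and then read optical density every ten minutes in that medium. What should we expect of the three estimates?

**Solution**

The cells spend many generations under demanding conditions before measurement, so a rare variant that escapes the demand could become common. The medium corresponds to the burden of editing, and the overnights to prolonged induction or colony growth. Doubling times may therefore come out too short, and may disagree if different variants spread.

For this species, that is only a suspicion. In its relative *S. agalactiae*, however, one to three defined-medium overnights can enrich mutants of FabT, the fatty acid synthesis repressor. There, the remedy is to preculture in Todd Hewitt broth, wash, enter defined medium last, and check *fabT*.

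Here, sequence triplicate populations after one and three passages in both M17 and defined medium. If they remain wild type, keep the plan. Until then, preculture in M17, wash twice, exclude the first one or two doublings from the fit, and sequence *fabT* from inoculum and endpoint populations.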